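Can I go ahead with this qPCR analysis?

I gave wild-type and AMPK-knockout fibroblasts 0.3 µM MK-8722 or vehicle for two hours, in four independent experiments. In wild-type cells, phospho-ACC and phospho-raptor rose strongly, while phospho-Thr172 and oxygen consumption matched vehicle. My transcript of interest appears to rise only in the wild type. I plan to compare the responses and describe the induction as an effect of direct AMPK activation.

Yes, run the comparison as planned. Attribution gets difficult when MK-8722 reaches several micromolar, where energy stress can activate AMPK through AMP and a knockout removes the direct and indirect responses together. You used 0.3 µM and obtained strong substrate phosphorylation with Thr172 and respiration unchanged. That is the expected pattern for allosteric activation, so there is no reason to redo the dosing.

For each sample, calculate ΔCt by subtracting the Ct of a stable reference gene from the target Ct. Fit those values with genotype, treatment and their interaction, including experiment as a block. The interaction tests whether the drug response differs between genotypes. Finding significance in one line and none in the other does not test that.

For the figure, subtract vehicle ΔCt from treated ΔCt within each genotype to get ΔΔCt, and plot 2^(−ΔΔCt) with confidence intervals. If the interaction supports loss of induction in the knockout, your description is reasonable. State the concentration and exposure time beside it.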